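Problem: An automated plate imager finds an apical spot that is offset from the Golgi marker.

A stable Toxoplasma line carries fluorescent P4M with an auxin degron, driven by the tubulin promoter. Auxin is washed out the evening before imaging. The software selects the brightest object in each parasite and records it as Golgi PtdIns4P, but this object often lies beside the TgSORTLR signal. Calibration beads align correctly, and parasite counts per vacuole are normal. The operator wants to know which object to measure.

The usual fix is to enlarge the Golgi mask until it includes the spot, but that can count a structure made by the probe. Abundant P4M causes small vesicles of dense granule cargo to cluster, probably by sequestering PtdIns4P. About five hours without auxin is enough, and replication can remain normal.

Diagnosis: Add wells of probe-free parasites, continuously suppressed parasites and the non-binding K568A mutant. Stain all wells for GRA3. Have the software classify granules as dispersed, clustered or absent from that channel alone, covering at least 50 vacuoles per condition in each of three replicates. Extra clustering relative to probe-free wells identifies the artefact. Induced clusters should clear about a day after auxin is restored.

Remedy: Change to a weaker binder such as GOLPH3. Bin parasites by total fluorescence and accept only bins whose GRA3 pattern matches the probe-free wells, because even GOLPH3 can disturb cargo at very high expression. Retune detection for a faint juxtanuclear stack and small apical puncta, and identify the trans-Golgi with TgSORTLR. Record any induced clusters separately from native pools.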